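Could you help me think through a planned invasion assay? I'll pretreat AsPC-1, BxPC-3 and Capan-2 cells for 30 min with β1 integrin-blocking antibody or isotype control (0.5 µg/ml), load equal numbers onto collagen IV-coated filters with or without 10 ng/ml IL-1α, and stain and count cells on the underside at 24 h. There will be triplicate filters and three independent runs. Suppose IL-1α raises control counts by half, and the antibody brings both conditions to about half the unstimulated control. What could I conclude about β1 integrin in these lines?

Set the unstimulated isotype control at 100. IL-1α takes it to 150, while the antibody gives about 50 with or without cytokine. Blockade therefore removes half of basal crossing and all of the IL-1α increase. Had the remaining cells responded normally, you would expect about 75 with cytokine. The isotype control accounts for nonspecific effects of adding antibody.

Since integrins also supply survival signals, could the missing cells simply have died? For that to explain the counts, the antibody would have to kill or disable roughly half to two-thirds of them within a day. Normal epithelial cells can die that quickly when denied attachment, but pancreatic carcinoma lines are comparatively resistant and generally survive a day even in suspension. Modest apoptosis could trim the counts, but it is unlikely to produce a drop this large, and an equal fractional loss in both arms would leave the 1.5-fold stimulation intact. Meanwhile, the main collagen IV receptors, α1β1 and α2β1, both contain β1, so loss of grip and traction explains the result directly.

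Provided the pattern holds in each line across the three runs, you could conclude that β1 integrin function supports a substantial part of basal invasion across collagen IV and is needed for the increase produced by IL-1α. Invasion here covers attachment and movement through the coated filter together, and the remaining half may reflect either incomplete blockade or β1-independent movement.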